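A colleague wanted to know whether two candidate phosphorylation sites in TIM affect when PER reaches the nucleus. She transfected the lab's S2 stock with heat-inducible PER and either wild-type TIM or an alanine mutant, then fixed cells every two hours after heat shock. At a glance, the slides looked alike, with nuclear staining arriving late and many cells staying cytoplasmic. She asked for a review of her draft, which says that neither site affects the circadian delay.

That conclusion could dismiss sites that matter, and it calls the lag circadian without evidence. PER rides into the nucleus with TIM, which binds importin α1. Some S2 sublines appear to have so little of this importin that different variants could all enter equally slowly.

She should immunoblot her stock for importin α1 and, most importantly, repeat the wild-type time course with either constitutively expressed, full-length importin α1 or empty vector. Evidence for subline shortages is thin, so this direct test matters. Earlier or more complete entry would show that import capacity is limiting.

In that case, she should compare the mutants at one fixed importin dose, retaining unsupplemented wells in case excess hides a mild defect. Adding samples at zero, one and three hours will catch faster entry. She should blind-score at least 100 cells per condition, count nuclear and uniform cells separately, and compare onset and plateau.

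The word "circadian" should await confirmation in pacemaker neurons, since extra importin α1 does not appear to alter period in flies.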